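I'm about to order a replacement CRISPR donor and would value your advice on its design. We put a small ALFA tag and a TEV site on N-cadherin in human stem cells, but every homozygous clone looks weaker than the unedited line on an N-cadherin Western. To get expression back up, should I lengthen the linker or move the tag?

Hold the order, because expression may already be normal. Small tags can blur a band enough to imitate a convincing deficit.

Give undenatured lysates from edited and unedited cells either TEV or buffer, then blot them side by side for an epitope that survives cleavage. Once the tag is fully removed, with unedited signal unaffected, compare the digested lanes relative to loading. Matching signals argue against rebuilding, while a remaining gap justifies it. Only one protein provides the precedent, so confirm by staining permeabilized cells for native N-cadherin.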